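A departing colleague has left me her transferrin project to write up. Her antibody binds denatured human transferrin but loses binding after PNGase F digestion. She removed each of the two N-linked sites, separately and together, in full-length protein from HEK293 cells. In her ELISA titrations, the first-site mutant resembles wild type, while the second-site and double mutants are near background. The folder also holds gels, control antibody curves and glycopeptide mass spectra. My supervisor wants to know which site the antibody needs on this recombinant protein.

A piece cut from a glycoprotein can bind an antibody differently from the whole molecule. A large piece may be silent while a domain inside it reacts, and a reactive piece may rely on a glycan that hardly matters in the complete protein. Had she used isolated lobes, I would want every domain tested and the mutations repeated in whole transferrin.

But her mutants are all full length. No region was dismissed because of a fragment, and the binding was lost in the very molecule I am being asked about. I can read this as an ordinary mutagenesis experiment, without making more constructs.

First, I will check the gels for intact protein of similar purity, and confirm that the same amounts went onto the plates.

Second, I will look at the control antibody curves. Similar binding across the four proteins, particularly by antibodies sensitive to folding, would argue against poor coating or gross misfolding.

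Third, I will subtract the blanks and calculate the area under each titration curve over the same log concentration range. I will divide each mutant's area by the wild-type area from its plate and show the spread among replicates. A ratio near one means that the site is dispensable, while a ratio near zero means that it is needed.

Fourth, I will use the mass spectra to confirm that the second site is occupied in the wild type, and record which glycans it carries. Together with the digestion result, that would tie the loss to the missing sugar.

Finally, if those routine checks pass, I will write that binding to recombinant transferrin requires glycosylation at the second site, and that the first site is dispensable. I will call direct contact with that glycan probable, since mutations measure dependence. That answers my supervisor's question, and I can start the figure today.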